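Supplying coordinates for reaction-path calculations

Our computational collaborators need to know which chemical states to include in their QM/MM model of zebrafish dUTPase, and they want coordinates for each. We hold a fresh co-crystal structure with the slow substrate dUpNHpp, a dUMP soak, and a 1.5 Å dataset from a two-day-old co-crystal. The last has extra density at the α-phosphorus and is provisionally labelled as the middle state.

1. Obtain the product endpoint by ageing identical dUpNHpp co-crystals. Product formed there can stay in its post-inversion pose without ordered magnesium or leaving group. Soaked dUMP may relax, giving the calculation a wrong endpoint and making the extra density look like an intermediate.
2. Add no fresh analogue, which would resupply substrate. Harvest at several ages around and beyond 3/k, where k is the first-order hydrolysis constant from drop assays, because crystals may lag.
3. Require omit maps with clear dUMP and no β- or γ-phosphate, as independent proof of completion.
4. Build the phosphate from ligand-free maps in several crystals to avoid importing a pose.
5. Overlay aged and soaked structures to see which fills the extra peak. Pose retention has been shown for only one enzyme, and matching poses make either usable.
6. Fit the middle dataset as tetrahedral substrate (q) plus aged product (1 − q), estimating q from the departing phosphates. If the peak clears, and those phosphates and the attacking water are weak, send two states, since the data do not require a third.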